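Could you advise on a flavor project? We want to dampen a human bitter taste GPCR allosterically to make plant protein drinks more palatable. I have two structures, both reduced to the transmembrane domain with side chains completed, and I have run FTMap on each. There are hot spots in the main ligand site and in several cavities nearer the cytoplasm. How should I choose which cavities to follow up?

Run FTSite too, and follow up any cavity that either program ranks among its best three in either structure. Also pool the counts of neighboring hot spots in one cavity, within about 5 Å, and see whether that lifts it into the best three. Pooling has only anecdotal backing, so view those cases yourself.

Please don't apply FTMap's customary 16-cluster requirement. It was established for soluble proteins, whereas a GPCR's interior allosteric pocket may draw just seven or so and still bind tightly. Your selections will need experimental confirmation.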